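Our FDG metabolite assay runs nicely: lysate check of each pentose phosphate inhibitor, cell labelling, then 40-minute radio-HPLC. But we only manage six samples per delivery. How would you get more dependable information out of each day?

I'd take routine samples off the HPLC, since six runs consume four hours, more than two fluorine-18 half-lives. Label more wells together, quench them together, and reserve full separations for samples that need them.

- Run radio-TLC in parallel and expose the lanes on one phosphor screen. Validate it against HPLC with split extracts, since it may merge the downstream metabolites you care about.
- If free versus phosphorylated tracer is enough, use anion-exchange cartridges and a gamma counter instead.
- Where individual peaks matter, try a steeper gradient or shorter column, aiming for 15 to 20 minutes while checking the closest pair.
- Collect and gamma count fractions from late injections, which recovers peaks too weak for the flow detector.
- Move lysate checks and dose finding to days without tracer, and confirm inhibition in intact cells, for example by NADPH/NADP ratio, because lysate potency doesn't establish entry.
- Run those lysate checks with glucose-6-phosphate and unlabelled FDG-6-phosphate separately. DHEA and G6PDi-1 inhibit oxidation of the natural substrate yet can raise FDG uptake and its oxidised products in cells, so a rise needn't mean failed inhibition. Results vary between drugs and models, so check the direction in yours, and knock down G6PD and H6PD separately before assigning a peak to either.

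A useful day would be vehicle, a reference inhibitor and four treatments or knockdown conditions (including non-targeting siRNA) in triplicate, with uptake and TLC on all 18 wells and one pooled HPLC injection per condition. Randomise injection order, correct for decay and repeat across three deliveries. Keep extracts cold, and check stability once by reinjecting the first at the end.

If decay still limits you, carbon-14 deoxyglucose allows overnight queues, although its metabolism differs, so confirm key findings with FDG.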